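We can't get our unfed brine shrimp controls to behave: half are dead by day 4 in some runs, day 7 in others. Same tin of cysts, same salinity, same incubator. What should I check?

Check first whether some runs are getting accidental food. Nauplii eat bacteria and algae, so carried-over hatch water or aged brine can buy them several days beyond their yolk. Rinse them on a 100 to 150 µm sieve, leave the shells behind, and use freshly made or 0.2 µm filtered brine in clean vessels.

Next is starting age, since a harvest at 48 hours includes animals that have already spent a day's reserves. Clear out the early hatchers, collect those emerging over the next two to four hours, and call that time zero.

Then look at crowding and fouling, which shorten survival. Count a fixed number into shallow wells, about one per mL, and remove the dead daily. Log the water temperature on the shelf you actually use, because a few degrees changes how fast yolk goes, and keep lids on so evaporation doesn't raise salinity.

To tell these apart, split one timed hatch into rinsed and unrinsed groups at low and high density, with at least three wells each. Longer survival unrinsed points to food, while earlier deaths in crowded or cloudy wells point to fouling. If all match but runs still differ, suspect age or temperature. Failing that, decapsulate the cysts with bleach to remove their microbes, and store the tin's contents airtight in the fridge.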